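A mixture of lysine hydrochloride and the cross-linker glutaraldehyde gradually develops colour. It does so fastest at a moderate lysine dose, while a large excess slows it, probably through the accompanying salt. More generally, a rate measured under heavy forcing may reflect interference from the forcing itself.

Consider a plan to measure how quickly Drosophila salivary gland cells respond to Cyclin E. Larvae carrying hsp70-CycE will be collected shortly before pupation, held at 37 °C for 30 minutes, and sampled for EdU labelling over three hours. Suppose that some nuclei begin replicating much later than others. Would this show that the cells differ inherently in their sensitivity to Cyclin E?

The plan measures speed at just one strong setting. Whenever a trigger also impedes the response, its delays are easily credited to the system under study. The heat shock corresponds to the lysine dose, its disruption of transcription to the salt, and the appearance of label to the colour. Both the lag and its variability would be overstated, and stragglers wrongly classed as insensitive.

The conclusion therefore does not follow. A 37 °C pulse itself postpones and scatters entry, probably because cells escape the transcription block at different times. After 35 °C, they enter within about 20 minutes of each other. Run the experiment with 30 minutes at 35 °C, retaining the late larvae because their natural S phases have largely ended. Expect entry at 70–90 minutes after the pulse, and bracket that window by sampling every ten minutes from 60 to 100, alongside unshocked controls.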